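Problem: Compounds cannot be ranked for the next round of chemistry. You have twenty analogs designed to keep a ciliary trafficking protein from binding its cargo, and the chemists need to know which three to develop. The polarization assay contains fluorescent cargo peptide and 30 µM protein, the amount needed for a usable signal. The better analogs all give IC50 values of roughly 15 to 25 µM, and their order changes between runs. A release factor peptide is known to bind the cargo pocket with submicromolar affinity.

Likely cause: The weak tracer forces you to use so much protein that good compounds must fill much of it before displacement appears. Their IC50 values then mostly reflect protein concentration, and more replicates will not fix the ranking.

Remedy: Rebuild the assay with the dye on the release factor peptide, using boundaries already known to bind. Check that it stays soluble, and measure its Kd. Set total protein to that Kd plus half the total tracer, which binds about half of the tracer.

Keep the cargo peptide unlabeled and titrate it to about twenty times its expected inhibition constant. Proceed only if polarization descends sigmoidally toward the value for tracer alone in your plates with DMSO. Include this control in every run.

Now repeat the analog titrations and rank them by inhibition constants from the full competitive equilibrium. Before choosing three, test the leaders against real cargo by pull-down. The two peptides may make different contacts, so a cargo-selective analog could be underrated, and the leaders may also block the release factor.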